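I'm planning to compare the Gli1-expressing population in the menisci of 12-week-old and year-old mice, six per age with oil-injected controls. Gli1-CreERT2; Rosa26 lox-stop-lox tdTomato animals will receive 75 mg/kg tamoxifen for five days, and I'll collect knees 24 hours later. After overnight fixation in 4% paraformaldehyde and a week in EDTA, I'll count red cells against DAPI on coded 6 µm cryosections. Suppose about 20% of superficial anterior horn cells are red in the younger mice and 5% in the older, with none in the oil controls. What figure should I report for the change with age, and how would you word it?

Because tdTomato records recombination, the first thing to consider is whether red cells could appear without Gli1 expression. Tamoxifen-independent leak would accumulate over life and show up in your oil controls, which are blank at both ages. Misplaced expression after induction is also unlikely to matter much, since the standard Gli1-CreERT2 allele is a knock-in at the endogenous locus. With collection only a day after the last dose, there is little time for labelled cells to migrate or produce many descendants, so the label should reasonably reflect Gli1 activity during that week.

The other question is whether older mice simply label less efficiently. They are fatter and may handle tamoxifen differently, and cells recombining after the final injection may still be dim at collection. But to explain your whole result, labelling would have to be four times less efficient in the older animals. Five weight-adjusted doses, a very sensitive reporter and a superficial population bathed in synovial fluid make that unlikely, although a modest difference could affect the exact ratio. Your fixation and EDTA treatment normally preserve tdTomato well and apply equally to both groups.

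I would report a 75% relative reduction, from 20% to 5%, which is 15 percentage points or one quarter of the younger value. You could write: "The proportion of superficial anterior horn cells labelled by Gli1-CreERT2 after a five-day tamoxifen pulse was approximately 75% lower in 12-month-old than in 12-week-old mice (5% versus 20% of DAPI-positive nuclei; six mice per age). No labelled cells were detected in oil-injected controls." That supports a decline in the Gli1-expressing fraction with age, while leaving open whether the cells are lost or remain and switch Gli1 off.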